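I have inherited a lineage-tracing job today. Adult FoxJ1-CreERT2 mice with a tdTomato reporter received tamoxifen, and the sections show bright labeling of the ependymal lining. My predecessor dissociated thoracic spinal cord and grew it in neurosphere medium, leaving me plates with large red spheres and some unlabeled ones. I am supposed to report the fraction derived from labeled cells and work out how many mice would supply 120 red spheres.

Ependymal labeling would worry me at the adult lateral ventricle. Electroporation there marks mostly FoxJ1-positive surface cells, which yield a few neurons but only temporary clusters of 5-10 cells in culture, even with a GFAP promoter and an eight-week chase. FoxJ1 tracing there also gives almost no labeled spheres, and I would need tamoxifen-induced GFAP-CreERT2.

These plates came from spinal cord, however, where FoxJ1-positive cells do form spheres. Large red spheres are what I should expect, so I will keep the line and count as usual.

I will choose a minimum diameter first, then record red and total spheres above it for each mouse. I will passage a sample of the red ones as the routine test of self-renewal. Red divided by total gives me p, and the next cohort needs 120 / (p × spheres per mouse) animals, rounded up with a margin for variation. I can report the red spheres as descendants of cells that expressed FoxJ1 when tamoxifen was given.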